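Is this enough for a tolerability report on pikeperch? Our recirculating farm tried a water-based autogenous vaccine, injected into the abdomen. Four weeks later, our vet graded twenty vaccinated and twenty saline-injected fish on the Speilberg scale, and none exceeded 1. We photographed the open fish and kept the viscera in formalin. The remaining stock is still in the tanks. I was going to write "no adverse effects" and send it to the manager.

Write instead: "Adhesions were absent or minimal at four weeks. Pigmentation, fluid accumulation and microscopic lesions were not separately assessed."

That scale was built for salmon, and pigment features only in grades 5–6. Rainbow trout can develop pigment without any adhesions after water-based bacterins and still score low. The evidence is slim and pikeperch may differ, so check your own material.

Hide the group labels on your photographs and rate them twice, once for pigment and once for adhesions, using 0 for none, 1 for single, 2 for moderate and 3 for extensive. Concentrate on fat beneath the injection point, where visible. Have the stored organs stained with hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin, which appears red. Give affected/examined counts for both groups, since pigment and fibrin can occur without vaccine.

Finally, sample again later, including uninjected fish, and record swelling before cutting and fluid afterward. None of the grades covers these. Fluid can be transient, so examine your next batch early too.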